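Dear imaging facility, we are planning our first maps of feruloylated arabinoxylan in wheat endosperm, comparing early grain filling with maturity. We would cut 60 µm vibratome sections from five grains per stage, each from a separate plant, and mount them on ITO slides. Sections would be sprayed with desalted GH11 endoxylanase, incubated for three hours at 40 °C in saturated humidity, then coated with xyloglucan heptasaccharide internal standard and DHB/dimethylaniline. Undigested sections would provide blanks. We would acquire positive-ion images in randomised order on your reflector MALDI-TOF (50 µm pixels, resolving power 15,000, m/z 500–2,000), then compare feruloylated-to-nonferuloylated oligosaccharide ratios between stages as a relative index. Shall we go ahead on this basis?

A ratio within each pixel should cancel much of the variation in matrix coating and section thickness, while undigested blanks reveal endogenous sugars. Different ionisation efficiencies are also tolerable for a relative index. The harder question is whether the peaks represent the same material at both stages.

Feruloylation adds 176.047 Da, close to glucuronic acid at 176.032 Da. However, starchy endosperm arabinoxylan carries little glucuronic acid, so that overlap mainly concerns the outer grain layers.

Acetylation is more troublesome, because your preparation preserves those esters too. An extra pentose plus an acetyl group adds 174.053 Da, placing that fragment's second isotope peak almost on the feruloylated signal. For example, sodiated feruloylated pentapentose lies near m/z 877.26, while acetylated hexapentose contributes an isotope near 877.27, at roughly a tenth of its main peak's intensity. Our peaks would be roughly 0.06 wide, so these would merge. Acetylation can change during development, and feruloylated signals are likely to be weak, so this could create a false stage difference. Both fragments require digestion, so the blanks would look clean.

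Ferulate can also disappear from view as walls mature. It couples into dimers that cross-link chains, and these regions resist GH11 digestion or yield products outside your peak list. A falling ratio could therefore mean more cross-linking rather than less feruloylation. The internal standard, added after digestion, cannot correct for material never released.

I would add two checks on adjacent sections from both stages before imaging the full set. First, analyse endosperm digests by LC-MS/MS to select feruloylated peaks whose acetylated isotope contribution is negligible or correctable. Second, measure alkali-released ferulate and diferulates in the digest and residue, to see whether the released share changes with stage. I am confident the mass overlap exists, but less sure how large either bias will be; unchecked, they risk a misleading developmental trend.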